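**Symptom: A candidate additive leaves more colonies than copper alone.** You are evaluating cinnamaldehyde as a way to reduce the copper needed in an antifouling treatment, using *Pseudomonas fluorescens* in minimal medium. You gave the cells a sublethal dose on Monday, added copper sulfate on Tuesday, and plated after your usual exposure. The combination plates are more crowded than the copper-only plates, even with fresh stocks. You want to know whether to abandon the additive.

**Possible cause:** You have tested only pretreatment, and an aldehyde's effect can reverse with timing. In *Mycobacterium tuberculosis*, methylglyoxal appears protective when given beforehand but increases killing when given with copper. Para-hydroxybenzaldehyde goes the other way, sensitizing with a 24-hour lead and apparently protecting without one. The protective effects are unquantified and unexplained, and neither pattern can be assumed for your organism.

**Remedy:** Compare both schedules in the same run.

1. Wash and disperse one culture, dilute it in minimal medium, and divide it between two arms.
2. In the first arm, add cinnamaldehyde 24 hours before copper, at a dose that is nontoxic alone. Hold the second arm in the same medium without it.
3. The next day, add copper to both arms. At that moment, give the second arm the same dose of freshly diluted cinnamaldehyde.
4. Use several copper concentrations around your partially lethal dose, since that dose shifts between runs.
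5. Give each arm untreated, copper-only and aldehyde-only controls that spend equal time in the medium.
6. After your usual copper exposure, plate from undiluted through about 10⁻⁶, so that both increased and decreased survival are countable. Record counts below detection as bounds.
7. For each arm and copper dose, calculate I = log10(combination / aldehyde only) − log10(copper only / untreated). A value below zero indicates sensitization, and one above zero indicates protection.
8. Verify that aldehyde alone leaves counts unchanged, that copper alone leaves countable survivors, and that the sign repeats with independent cultures.

**Decision:** If simultaneous addition sensitizes, keep the candidate and report both outcomes with their schedules. Do not average them. If neither arm sensitizes, you have grounds to set it aside under these conditions. Repeat the comparison for your next aldehyde, because the schedule that suits one may conceal another.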